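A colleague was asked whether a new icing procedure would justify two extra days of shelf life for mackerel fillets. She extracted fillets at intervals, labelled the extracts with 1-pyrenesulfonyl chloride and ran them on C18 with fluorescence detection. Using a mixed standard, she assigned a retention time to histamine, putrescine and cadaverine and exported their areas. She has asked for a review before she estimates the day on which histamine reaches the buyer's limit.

The natural first move is to fit the exported histamine values against storage time. However, those values may represent only part of the histamine. With this reagent, fully labelled histamine shows excimer fluorescence but can elute as three widely spaced peaks of identical, doubly labelled mass. Putrescine and cadaverine give one apiece. If the chosen peak's share varies, the estimated shelf life shifts.

Before fitting, she should do the following.

1. Inject histamine alone at several concentrations, plus a reagent blank. Search the entire gradient for peaks that grow with concentration and emit near 486 nm. Evidence for the pattern is limited, so her own injections must settle the count.
2. Look just after cadaverine, and separate any histamine peak there to a resolution of at least 1.5. Overlap would credit histamine to cadaverine and require fresh runs.
3. Add all confirmed histamine areas in every standard and extract, then recalibrate.
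4. Compare slopes in spiked mackerel and pure standards, since fish can read severalfold low. If they differ, use standard addition before extraction. Check recovery with independent spikes.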